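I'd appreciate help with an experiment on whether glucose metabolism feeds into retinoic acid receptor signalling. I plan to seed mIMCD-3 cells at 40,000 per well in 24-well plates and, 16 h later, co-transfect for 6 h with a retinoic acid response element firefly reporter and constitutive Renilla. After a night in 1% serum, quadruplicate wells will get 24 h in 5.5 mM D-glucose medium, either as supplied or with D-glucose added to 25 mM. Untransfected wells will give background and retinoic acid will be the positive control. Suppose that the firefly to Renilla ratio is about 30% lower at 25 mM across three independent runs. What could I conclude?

Let's write down what differs between our wells. We add 19.5 mM glucose, which gives the cells more fuel, more exposure to the sugar itself and about 20 extra milliosmoles per litre. Our blanks and retinoic acid control show that the reporter works, but they don't separate those effects.

Could osmolarity account for the fall? Against a medium of roughly 300 milliosmoles, we have added 6 to 7%. These cells come from the inner medullary collecting duct and can adapt to increases of hundreds of milliosmoles. Tolerance doesn't mean they sense nothing, but we would need a steep response for such a small step to leave a 30% change after a day. That makes osmolarity an unlikely main cause, although matched mannitol wells would check it cheaply.

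Then we look at the denominator. A 30% fall in the ratio could come from Renilla rising about 43% with firefly unchanged. Extra growth should raise both signals together, so we would need a sizeable selective effect on the control promoter. That isn't our first expectation, and we already have the raw counts to check it. We want firefly to be well above background and falling, with Renilla roughly steady.

With those counts in order, we can conclude that 24 hours at 25 mM glucose lowers basal retinoic acid response element reporter activity by about 30% relative to 5.5 mM, most likely through an effect of glucose itself. That fits a link between glucose metabolism and receptor signalling, though it doesn't yet show that the sugar must be metabolised or which step responds. To go further, we would compare D-glucose with 19.5 mM additions of mannitol and of 3-O-methylglucose, which enters cells but is essentially unmetabolised. A fall with D-glucose alone would point to metabolism, and its loss with a mutated response element would tie it to the receptor pathway.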